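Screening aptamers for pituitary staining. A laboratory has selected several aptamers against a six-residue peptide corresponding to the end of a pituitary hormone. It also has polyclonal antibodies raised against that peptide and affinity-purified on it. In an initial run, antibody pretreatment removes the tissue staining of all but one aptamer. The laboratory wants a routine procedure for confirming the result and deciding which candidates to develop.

Antibody blocking depends on the antibody obstructing the site that the aptamer needs. This assumption can fail with a peptide of about 14 residues, which has room for two linear epitopes, only one of which may provoke antibodies. Here the peptide has six residues, about the size of a single small epitope. An antibody bound to it leaves no realistic room for an aptamer, so a search for a second site is unnecessary and ordinary blocking is appropriate.

1. Cut adjacent sections and give them identical fixation and antigen retrieval, so that epitope exposure is comparable.
2. Pretreat one set with the purified antibodies and another with the same concentration of non-immune IgG. The second set reveals any general effect of adding immunoglobulin.
3. Titrate the antibodies until further increases produce no further loss of signal from a candidate known to be blocked. Use a concentration on that plateau.
4. Apply each aptamer at its working concentration, keeping the antibodies present so that sites remain occupied. Include a blocked candidate in every run, along with a section that receives no aptamer.
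5. Wash and develop all slides together, then image matching regions with identical settings.
6. Subtract the background measured without aptamer. Divide the signal after specific antibody by the signal after control IgG to obtain the fraction remaining, and repeat on independent specimens.

A fraction near zero supports binding at the intended site. A fraction that stays near one, while the control candidate is blocked in the same run, indicates that the staining is probably off-target. If the exceptional aptamer behaves this way again, set it aside and develop the others.

Successful blocking does not exclude another protein that carries the same short motif. Tissue lacking the hormone remains the stronger specificity test for the candidates that are retained.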